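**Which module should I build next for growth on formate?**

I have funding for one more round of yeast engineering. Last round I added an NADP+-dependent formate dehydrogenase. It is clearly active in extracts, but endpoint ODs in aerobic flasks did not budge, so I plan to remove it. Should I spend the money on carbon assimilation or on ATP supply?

**Best answer:** Both options assume you have ruled out NADPH, and flat ODs cannot do that. Your enzyme might be helping while adding reactive oxygen species (ROS) to those formate already provokes. Removing it could discard something your next strain needs.

Run parent and transformant, three or more clones apiece, in 10 mg/L butylated hydroxytoluene and in matched acetone alone. Passage several times, with no-carbon controls, to exhaust reserves. Divide the transformant's fold improvement by the parent's. You want a quotient convincingly above one, using a log-scale interval, with the transformant also winning among the treated flasks.

Experience differs from lab to lab, so check your cells: stain for 30 minutes with 20 µM dichlorofluorescin diacetate, read at 485/535 nm, and normalize to OD.

If you get a specific rescue, confirm it by priming precultures with 10 µM menadione for six hours. Then keep the enzyme, spend your round on cytosolic superoxide dismutase or glutathione reductase, and recheck growth and ROS. If ROS stays high, improve protection. If it was never elevated, or drops without better growth, investigate in vivo flux, assimilation and ATP.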